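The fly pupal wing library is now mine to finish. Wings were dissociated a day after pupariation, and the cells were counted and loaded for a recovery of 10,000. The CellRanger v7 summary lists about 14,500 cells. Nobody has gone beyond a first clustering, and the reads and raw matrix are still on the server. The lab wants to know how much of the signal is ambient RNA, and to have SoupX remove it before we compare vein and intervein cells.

It would be quickest to feed SoupX the existing clusters, but I cannot account for 4,500 of these cells. Automatic calling sometimes admits empty droplets and damaged cells. Treated as healthy cells, they can push the contamination estimate up severalfold, and I would end up stripping real vein transcripts.

What would convince me? I would need to see a distinct low hump in the histogram of log UMIs. If I do, I will repeat the count with `--force-cells=12000` and plot again. A smaller hump is what I am after, since it shows that I have gone past the last good cells. If the hump is gone, I may have cut too deep and will try 13,000.

The dip between the humps gives me this library's UMI threshold. I will cluster once to examine the barcodes under it, remove them unless they have their own markers, and cluster again. SoupX gets those cells and clusters along with every raw droplet.

For whole cells I expect about 10% contamination or less. If `autoEstCont` gives far more, or jumps when I shift the cap by a thousand, I will revisit the calls before correcting anything.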